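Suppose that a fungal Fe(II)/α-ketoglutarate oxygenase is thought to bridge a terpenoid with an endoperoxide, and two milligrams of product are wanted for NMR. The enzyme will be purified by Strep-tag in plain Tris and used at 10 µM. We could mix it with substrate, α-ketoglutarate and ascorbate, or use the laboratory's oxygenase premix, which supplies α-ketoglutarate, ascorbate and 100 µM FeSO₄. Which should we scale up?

One option leaves a delicate product in contact with a large surplus of something reactive. A reagent supplied for one transformation will also act on any other susceptible group, and what gets isolated may be a relative of what was first made. Chemists meet this when heating amino ester derivatives with excess base to make sulfamides: stereoisomers of unchanged mass can appear, probably because the base also removes protons at the stereocentres.

Here the surplus is Fe(II), kept reduced by ascorbate, and the susceptible group is the O–O bond. The premix could deliver an isomer with the expected mass and a perfectly interpretable spectrum, and the enzyme would be assigned the wrong function. Cleavage by unbound iron is the probable explanation, though direct evidence is slight.

Begin with the first mixture, adding no iron, since the metal that copurifies with the protein can support catalysis. Use 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate at pH 7.5 and 30 °C, sampling up to 2.5 hours. Run the premix only as a small comparison, and quench without acid. If it substitutes a different peak of equal mass, scale up the mixture that lacks the supplement.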